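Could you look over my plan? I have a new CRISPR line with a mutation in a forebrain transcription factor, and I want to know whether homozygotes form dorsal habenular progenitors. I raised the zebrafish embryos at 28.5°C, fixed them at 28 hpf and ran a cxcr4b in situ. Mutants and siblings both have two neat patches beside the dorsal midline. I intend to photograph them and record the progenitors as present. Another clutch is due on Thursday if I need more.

At 28 hpf, paired cxcr4b patches in that position are mainly pineal projection neurons. Habenular expression is normally still absent or confined to a few cells on the left, so a mutant with no progenitors could look just like yours. Record the present result as preserved epithalamic expression, probably pineal, with progenitor formation undetermined.

Fix part of Thursday's clutch at about 36 hpf. The timing rests on limited evidence, so check that essentially all stage-matched siblings have habenular signal. Combine fluorescent cxcr4b in situ with HuC/D and a nuclear stain, and collect dorsal confocal sections. Outline the pineal by anatomy, since HuC/D labels habenular neurons too, then score each flanking habenula separately.

Stain the remaining embryos for brn3a at 48 hpf, leaving the tectum out of your score. Retinal cxcr4b, tectal brn3a and pineal HuC/D will show whether the stains worked.

Loss of both habenular markers would support an early progenitor defect. Normal cxcr4b at 36 hpf followed by reduced brn3a would suggest a later problem.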